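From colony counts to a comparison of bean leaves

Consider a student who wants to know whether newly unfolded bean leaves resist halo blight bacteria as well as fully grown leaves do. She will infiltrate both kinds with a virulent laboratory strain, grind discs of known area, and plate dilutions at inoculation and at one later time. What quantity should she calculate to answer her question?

Begin with how a count arises.

1. Colonies sample the living population. Thus N = (colonies × dilution factor × homogenate volume) ÷ (plated volume × leaf area), in CFU/cm².

2. Populations grow by multiplication, so use logarithms: log₁₀ N(final) = log₁₀ N(start) + g, where g is net growth.

3. Use both ages on the same plants, and adjust delivery until starting counts match. The starting terms then cancel, leaving A = mean log₁₀ N(young) − mean log₁₀ N(mature) = g(young) − g(mature).

4. Notice that g describes a particular strain in a particular leaf. Finding A near zero for one strain does not make it zero for another. In Arabidopsis Col-0, wild-type *Pseudomonas syringae* DC3000 can show little age gap while a coronatine-deficient mutant grows more in young leaves. The obvious single-strain comparison can therefore overlook a resistance difference.

5. Treat this as something to check in bean. The Arabidopsis results themselves differ among labs, and in cotton even virulent *Xanthomonas* colonizes young leaves more heavily. Obtain an existing attenuated counterpart of the bean strain that still reaches countable numbers. Inoculate it and its parent separately, at the same dose, into both ages, and harvest them together. This doubles the samples and is the step that matters most.

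6. Calculate A for each strain, then I = A(attenuated) − A(virulent). Estimate all three with confidence intervals in a model that accounts for plant. Testing I against zero is the age × strain interaction test.

The decision follows from these estimates. Broad intervals require another run with both strains. If both values of A lie tightly around zero, she should report no detectable difference. If both are clear and similar, the virulent strain suffices under those conditions. If the attenuated strain's gap is clearly larger, she has evidence of masking, though not of its cause, and should keep and report both strains.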